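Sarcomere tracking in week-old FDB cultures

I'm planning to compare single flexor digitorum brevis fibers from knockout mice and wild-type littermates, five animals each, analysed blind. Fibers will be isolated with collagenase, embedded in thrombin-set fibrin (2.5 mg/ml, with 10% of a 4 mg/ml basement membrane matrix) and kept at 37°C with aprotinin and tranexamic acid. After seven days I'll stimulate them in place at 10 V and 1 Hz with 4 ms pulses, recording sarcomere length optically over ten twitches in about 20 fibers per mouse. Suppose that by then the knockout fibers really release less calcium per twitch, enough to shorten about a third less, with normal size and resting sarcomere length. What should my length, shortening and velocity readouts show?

Let's follow one twitch. The pulse triggers calcium release, cross-bridges pull, and we watch the striations move closer together. With less calcium, fewer cross-bridges engage, so the fiber shortens less and generally more slowly.

Our fibers also have to deform the gel, so we should ask whether that load distorts the comparison. Fibrin at 2.5 mg/ml with a little basement membrane matrix is soft, with a modulus of roughly hundreds of pascals, whereas twitching muscle can develop tens of kilopascals of stress. At strains of several percent, the gel may trim shortening and assist recoil, but both genotypes meet the same load. To hide a one-third deficit, it would have to nearly immobilize the fibers or be much softer around the knockouts. Neither is likely with equally sized fibers and fibrinolysis inhibited.

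We might also wonder about a week without innervation. Absolute performance may fall, but the wild types spend the same week in culture, and the deficit we are supposing is the one present on day seven.

So we should see the same resting sarcomere length in both groups, roughly 1.8 to 2.0 µm, and about a third less shortening in the knockouts. For illustration, if wild types go from 1.90 to 1.78 µm, knockouts would go from 1.90 to about 1.82 µm, leaving them longer at peak contraction. Shortening velocity should be lower, by roughly a third if twitch timing is similar. Relengthening velocity will probably fall too, which can follow from the smaller excursion without any defect in calcium removal.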